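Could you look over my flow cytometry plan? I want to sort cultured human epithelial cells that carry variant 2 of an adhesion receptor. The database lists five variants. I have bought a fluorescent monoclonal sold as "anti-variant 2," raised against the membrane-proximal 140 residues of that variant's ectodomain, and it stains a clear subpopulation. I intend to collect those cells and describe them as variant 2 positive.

Before naming that gate, align all five translated variants against the full 140-residue immunogen. The product name tells you what was injected, but other variants may encode an identical protein or retain part of the same spliced segment, and a cytometer cannot separate them by size.

Group identical proteins. Expect staining from every surface variant containing all 140 residues, and regard partial matches as candidates. Express each candidate separately with a tag, then measure antibody staining among cells displaying the tag on their surface. Label your sorted population with every variant that binds.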